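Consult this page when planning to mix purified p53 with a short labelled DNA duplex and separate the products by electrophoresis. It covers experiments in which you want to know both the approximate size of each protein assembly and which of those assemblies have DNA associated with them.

1. Fix the binding reaction with about 0.025% fresh glutaraldehyde for 20 minutes at 25°C. This preserves oligomers for sizing, which native shifts do poorly.
2. Run it unheated on an SDS gel at 4°C. Although glutaraldehyde barely reacts with duplex DNA, the probe travels with p53 tetramers and their multiples.
3. Scan the label, then stain for protein, to obtain retained DNA and apparent size from one lane.
4. Overlay the images. Because fixed p53 also forms large bands by itself, score only labelled bands as carrying DNA.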